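Whatever I wrongly hold fixed in a model, the free parameters pay for. I have been reading about memory for dot positions, which drifts toward certain regions of a picture. Specify too few attracting points beforehand, and the fit misplaces them to cover regions it cannot represent.

Likewise, KRas protein can bind a fluorescent nucleotide with a slow phase, probably because some protein must first become able to bind. Omitting that step should exaggerate a competing nucleotide's fitted on-rate.

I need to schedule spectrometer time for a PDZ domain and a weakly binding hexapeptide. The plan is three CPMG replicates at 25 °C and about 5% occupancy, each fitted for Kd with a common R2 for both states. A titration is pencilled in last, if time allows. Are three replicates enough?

The common R2 is my preset count, and motion within the complex would be my omitted step. Even a short peptide can alternate between bound conformations, raising bound R2. The fit then shrinks the population and can overstate Kd tenfold with |Δω| intact. For this domain that is only a suspicion, but all three replicates would share the error.

So the titration goes first. I will look for peaks that stay weak near saturation, beyond residual free-bound broadening, and extract Kd from the lineshapes. A second field takes priority over a third replicate. Then I will fix the population from that Kd and my concentrations, and float bound R2 separately.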